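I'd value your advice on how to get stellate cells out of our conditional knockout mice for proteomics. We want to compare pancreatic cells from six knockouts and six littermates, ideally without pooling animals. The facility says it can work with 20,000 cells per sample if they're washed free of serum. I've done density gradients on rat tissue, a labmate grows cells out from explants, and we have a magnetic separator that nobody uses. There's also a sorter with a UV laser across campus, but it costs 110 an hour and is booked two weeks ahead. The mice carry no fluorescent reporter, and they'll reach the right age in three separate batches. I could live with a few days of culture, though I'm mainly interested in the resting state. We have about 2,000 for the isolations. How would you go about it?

I'd use a short density gradient followed by UV sorting for vitamin A autofluorescence, combined with SCA1 staining. That gives you resting cells the same day, without a reporter.

1. Book all three batches now, plus a pilot. Four three-hour sessions cost 1,320, leaving 680 for reagents.

2. In the pilot, confirm that one pancreas yields 20,000 sorted cells. Include a spare knockout if possible, since losing retinoid or SCA1 would bias the separation.

3. Digest each pancreas separately, starting with about 1 mg/ml collagenase P, DNase and trypsin inhibitor for 15 to 20 minutes at 37°C. Enrich on your usual gradient and transport on ice.

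4. Sort live, retinoid-positive singlets at about 450 nm with a 100 µm nozzle, excluding CD45, F4/80, CD31 and EpCAM. Use a far-red viability dye, because DAPI overlaps. Require SCA1 too, since mesothelial cells can co-purify and may pass those gates. Their share in fresh isolates is uncertain, so check by qPCR in the pilot that sorting depletes mesothelial Msln and Upk1b while retaining the fibroblast gene Dpt.

5. Collect in low-binding tubes, wash in protein-free PBS and snap-freeze. Ask about sorting washed cells directly into lysis buffer to reduce losses.

Balance genotypes within batches and submit all twelve together.

If sorting yields too few cells, use the gradient plus magnetic depletion of those four exclusion markers, then SCA1 selection, accepting lower purity. Failing that, ask about lower input before pooling. Skip explants, since the cells that grow out are activated.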